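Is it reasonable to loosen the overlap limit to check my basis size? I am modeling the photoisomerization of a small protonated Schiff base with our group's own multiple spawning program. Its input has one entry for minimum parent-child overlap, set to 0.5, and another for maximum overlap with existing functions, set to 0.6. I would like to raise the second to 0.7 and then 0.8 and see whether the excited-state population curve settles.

Your program has an independent entry for each overlap test, so yes, go ahead. Raising the limit causes trouble when one number controls both, as omax does in FMS90. There, allowing more overlap with existing functions also demands a closer match between parent and child, which can block good spawns and slow the decay. That is why FMS90 users stay around 0.4–0.6.

In your scan, the parent-child requirement remains at 0.5. All you are relaxing is the redundancy check, so a given candidate that passed before would still pass, and additional ones may join it.

Use the same initial conditions at 0.6, 0.7 and 0.8, hold the other inputs fixed, and compare the populations and numbers of basis functions. As with any increasingly overlapping Gaussian basis, watch for a nearly singular overlap matrix. If the curves agree to the precision you need, take the cheapest setting that gives that agreement. You can then report that the result is stable with respect to the redundancy limit.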